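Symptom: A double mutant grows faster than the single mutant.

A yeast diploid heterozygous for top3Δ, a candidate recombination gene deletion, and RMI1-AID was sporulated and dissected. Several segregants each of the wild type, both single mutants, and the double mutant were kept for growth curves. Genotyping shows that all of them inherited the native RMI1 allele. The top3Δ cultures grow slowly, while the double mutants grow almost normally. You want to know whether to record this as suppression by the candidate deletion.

Likely cause: The deletion suppresses top3Δ, and the ordinary analysis applies.

A degron complicates this reading when it is present in the cells being scored. It can reduce the amount of its protein without induction, and a mutant may respond to a shortage that the wild type tolerates. Rmi1 works directly with Top3, so a tag on it would deserve attention. These segregants, however, all have native RMI1. The tagged allele went to other spores and cannot explain these curves.

Action: Fit the exponential part of each curve to obtain a growth rate. Subtract the mean top3Δ rate from the mean double-mutant rate, and calculate a confidence interval using independent segregants as replicates. Compare the candidate single mutant with the wild type to see whether the deletion speeds growth generally. If the improvement is specific to top3Δ and follows the deletion across segregants, record it as suppression. Confirm it in the usual way by putting the candidate gene back, which should restore slow growth. No Rmi1 measurements or additional RMI1 strains are needed.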